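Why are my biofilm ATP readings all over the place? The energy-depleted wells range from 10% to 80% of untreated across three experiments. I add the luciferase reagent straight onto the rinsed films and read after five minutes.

My best bet is incomplete, uneven extraction. Five minutes of reagent on an intact biofilm may lyse mainly the outer cells, so the signal depends on thickness and matrix, which vary between experiments. Scrape or sonicate the film directly into a lytic reagent made for bacteria, shake, and read in a white plate at a fixed time.

Next is the rinse. ATP turns over in seconds, so washing away a reversible inhibitor lets depleted cells recover, while untreated cells can lose ATP in plain buffer. Keep the inhibitor in the treated wells' rinse and lyse immediately, a few wells at a time. Rinsing also removes variable amounts of film, so normalise to protein or cell counts from parallel wells.

The depletion itself could also vary. Match biofilm age, inoculum and time since feeding, and use fresh inhibitor. Leftover glucose matters particularly, because glycolysis can maintain ATP despite azide or CCCP. If you use azide, preservative doses may be far too low: established Salmonella films in dilute broth can need about 6% (w/v) for 2 hours. Yours may differ, so titrate from 0.5 to 10% over time, checking that films stay attached and recover after washout.

To separate these, run one plate of treated and untreated films, comparing your current method with mechanical disruption, each with and without inhibitor in the rinse. Use at least four wells per condition. Higher, tighter readings after disruption point to extraction, while lower treated values with inhibitor in the rinse point to recovery. Reread the intact films for 20 minutes too, as a climbing signal suggests they are still lysing. Include an ATP standard curve, roughly 1 nM to 1 µM, and spike a few lysates with known ATP to check that neither matrix nor inhibitor suppresses the luciferase.

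If the scatter persists and your samples contain no azide, extract in about 1% cold trichloroacetic acid, then neutralise and dilute until spike recovery is good. Azide is highly toxic and releases poisonous vapour with acid, so weigh it and disrupt treated films in a fume hood. If replicates tighten but experiments still disagree, retitrate the inhibitor dose and exposure time, as you may be on the steep part of the response curve.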